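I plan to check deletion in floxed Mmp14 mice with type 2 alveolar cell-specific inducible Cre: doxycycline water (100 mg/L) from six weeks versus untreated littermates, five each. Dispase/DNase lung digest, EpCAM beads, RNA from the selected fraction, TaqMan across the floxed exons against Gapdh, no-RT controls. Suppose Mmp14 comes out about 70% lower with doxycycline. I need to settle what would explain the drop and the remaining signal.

The drop is best explained by doxycycline-induced, Cre-mediated deletion of Mmp14 in type 2 cells. The remaining 30% most likely comes from type 2 cells that escaped recombination at one or both alleles, plus other cells in the selected fraction that never expressed Cre.

The assay targets the floxed exons, so a recombined allele cannot give a product even if it still makes a shortened transcript. A 70% fall corresponds to about 1.7 cycles after Gapdh normalisation, well above ordinary technical scatter and readily detectable with five mice per group. Clean no-RT controls exclude genomic DNA as the source of the residual signal.

EpCAM beads also capture club, ciliated and some type 1 cells, so could the groups simply have yielded different mixtures? Dispase digests of uninjured lung give an EpCAM fraction dominated by type 2 cells, roughly 80% or more. Even if those cells supplied all the Mmp14, their share would have to fall from about 80% to about 25% to mimic this result. If a minor population supplied most of it, that population would have to be consistently depleted more than threefold in treated mice. Neither is plausible in uninjured littermates prepared in the same way. Ordinary variation in purity will add scatter, but it will not create a drop this large.

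The other cells do help explain why the signal stays above zero. Airway cells retain the gene, as do any carried-over fibroblasts, which express Mmp14 strongly. Inducible Cre also rarely reaches every target cell. The assay cannot divide the residual between these sources, so 70% is the transcript reduction in the whole fraction, and the reduction within type 2 cells is probably somewhat greater.

Record the result as successful induced deletion, with about 70% less Mmp14 mRNA in EpCAM-selected lung epithelium.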